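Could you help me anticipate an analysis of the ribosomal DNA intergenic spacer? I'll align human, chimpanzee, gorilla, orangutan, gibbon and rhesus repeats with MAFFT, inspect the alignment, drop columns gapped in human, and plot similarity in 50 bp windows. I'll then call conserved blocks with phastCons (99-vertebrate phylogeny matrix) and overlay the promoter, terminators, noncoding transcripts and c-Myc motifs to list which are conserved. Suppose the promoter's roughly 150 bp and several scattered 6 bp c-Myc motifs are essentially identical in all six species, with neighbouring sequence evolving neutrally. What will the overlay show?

The deciding quantity is how much change neutral sequence would accumulate among these six primates. Their tree totals roughly 0.1 to 0.15 substitutions per site. Supplying a 99-vertebrate model adds no evidence from species absent from the alignment.

A neutral 150 bp stretch would carry roughly 15 to 20 substitutions, so finding essentially none is strong evidence of constraint, and should overcome the penalty phastCons pays for opening a conserved block.

A neutral 6 bp motif would carry only about 0.6 to 0.9 substitutions, leaving it identical in all six species roughly half the time by chance. Perfect identity therefore gives far too little support to open a block. Faster neutral evolution in the spacer would help, but even twice this rate would be insufficient. The similarity plot also dilutes each motif among 44 neutral positions.

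The overlay should show the promoter as a conserved block, while the isolated c-Myc motifs mostly fall outside blocks and produce no distinct peaks, despite being identical. Any overlap will mainly reflect their neighbours. Listing them as unconserved would be misleading. Their identity should be reported directly from the alignment, with constraint marked as unresolved. Testing it requires more divergent alignable species, or a pooled comparison of the motifs against matched neutral hexamers.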